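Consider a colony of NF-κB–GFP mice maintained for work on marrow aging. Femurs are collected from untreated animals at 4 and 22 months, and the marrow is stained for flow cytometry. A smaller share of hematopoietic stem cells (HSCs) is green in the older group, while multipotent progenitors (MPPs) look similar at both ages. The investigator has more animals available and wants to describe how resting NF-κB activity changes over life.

Measure the endogenous pathway in fresh cells, and let that decide the answer. Assay phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells, together with Il6 mRNA and surface IL-6R and TLR4 in HSCs. Infer a decline only if these fall.

The green fraction can shrink while signaling grows. Weak chronic activity may never produce detectable GFP, and strongly activated old HSCs may differentiate and cease to be counted.

Two tests must precede any interpretation of the reporter. First, culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction in old cells suggests silencing or impaired signaling. Second, plate 500 GFP+ and 500 GFP− HSCs per age separately in methylcellulose, and replate 5,000 cells after twelve days. The replating deficit is 1 − (GFP+ secondary colonies / GFP− secondary colonies).

Higher endogenous readouts, preserved induction and a larger deficit with age support loss of activated HSCs. The evidence comes from one reporter line, and proving exit requires fate tracing.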